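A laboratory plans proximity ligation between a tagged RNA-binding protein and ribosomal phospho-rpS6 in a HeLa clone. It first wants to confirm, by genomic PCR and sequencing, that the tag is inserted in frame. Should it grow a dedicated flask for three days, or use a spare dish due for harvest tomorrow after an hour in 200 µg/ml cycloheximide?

The spare cells are treated while alive, and handling can distort any property that changes quickly. Trehalose-deficient Candida yeast, for example, die during saline dilution, probably from osmotic shock, and so are undercounted. This cycloheximide exposure can likewise lower ligation signals, probably by disturbing translation, as the accompanying eIF2α phosphorylation suggests.

That may well happen in the spare dish. However, the readout is a DNA sequence, which an hour of stalled translation cannot rewrite. Strong cycloheximide can misrepresent a protein's association with ribosomes, but not its reading frame. Use the spare dish, extract DNA as usual, and sequence across both insertion junctions.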